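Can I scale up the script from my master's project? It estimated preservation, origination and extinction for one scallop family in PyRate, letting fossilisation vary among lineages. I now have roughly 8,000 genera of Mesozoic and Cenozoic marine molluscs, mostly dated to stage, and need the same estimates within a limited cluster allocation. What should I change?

The usual move is to keep Gamma heterogeneity (-mG), turn on Gibbs sampling for speed, and accept the output once the trace is flat. Unfortunately, at your scale this combination can leave each chain stuck at its own preservation rates. Flatness and effective sample size (ESS) describe only where a chain has been, and the posterior may still jump much later.

So take -mG out when you turn Gibbs on. Under the simpler model, Gibbs and Metropolis-Hastings should be practically interchangeable, which you can verify by plotting their rates and times for your scallops against the one-to-one line.

For the molluscs, randomise ages by collection ten times. Give each replicate 10 million iterations with 10% burn-in, continuing until every ESS passes 200. Then plot all ten preservation curves together, because pooling first would pass off stuck chains as dating uncertainty. The error has no established size or direction and cannot be corrected later.

Once the curves agree, export mean times with -ginput and use LiteRate for better-resolved diversification rates. Mention in your methods that preservation differences among lineages went unmodelled.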